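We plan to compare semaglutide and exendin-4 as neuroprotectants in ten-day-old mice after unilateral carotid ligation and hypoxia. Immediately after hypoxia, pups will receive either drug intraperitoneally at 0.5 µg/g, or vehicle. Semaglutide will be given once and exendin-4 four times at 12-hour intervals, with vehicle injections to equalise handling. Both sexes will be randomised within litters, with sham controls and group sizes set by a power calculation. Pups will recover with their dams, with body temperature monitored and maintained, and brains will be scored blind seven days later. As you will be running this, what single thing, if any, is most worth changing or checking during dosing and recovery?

Our score will register how much brain tissue remains after seven days, so anything that changes the course of the injury can look like drug action or conceal it. Cooling is the obvious candidate, because these agonists can lower body temperature, but we are already monitoring and maintaining that. Randomisation within litters, matched injections and blind scoring cover maternal care, handling and observer bias. The unequal schedules reasonably reflect semaglutide's much longer half-life.

We are left with what the drugs do to the rest of the pup. Both suppress feeding and slow gastric emptying, and 0.5 µg/g is 0.5 mg/kg, a substantial dose. At ten days old, our animals get all their food and water from milk and have small reserves. Returning them to the dam does not ensure that they suckle, especially when competing with vehicle-treated littermates.

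We might dismiss hypoglycaemia because the drugs stimulate insulin only when glucose is adequate, but that does not protect a pup that has stopped feeding. Low glucose and dehydration could worsen the lesion and hide real protection. Conversely, milder fasting raises ketones, which the immature brain uses readily, and could spare tissue without any direct neural action. We cannot assume these effects cancel between arms, because one sustained exposure and four short pulses may interrupt feeding very differently. By day seven, catch-up growth could have erased the evidence.

We don't know how strongly these doses suppress suckling, but the risk that unequal underfeeding distorts the comparison is credible enough to make early nutritional state our one check. We should weigh the first litters before dosing and every 12 hours through 72 hours, with glucose and ketone readings in satellite pups from each arm during the first day. If treated pups track vehicle, we continue as planned. If they diverge appreciably, we lower the doses to preserve feeding before committing the remaining litters.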